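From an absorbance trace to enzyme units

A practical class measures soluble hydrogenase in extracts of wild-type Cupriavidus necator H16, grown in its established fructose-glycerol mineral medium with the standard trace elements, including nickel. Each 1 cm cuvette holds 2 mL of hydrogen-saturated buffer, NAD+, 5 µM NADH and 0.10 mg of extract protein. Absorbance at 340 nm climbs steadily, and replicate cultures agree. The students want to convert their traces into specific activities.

The signal begins with mature enzyme, so first consider whether the cells could make it. Nickel supply is a concern when this hydrogenase is transferred into E. coli BL21, which takes up the metal poorly. Laboratories find different optima for [NiFe] enzymes in that host, and anyone using it should check doses from 1 to at least 100 µM. These extracts, however, come from the native organism, with its own uptake and insertion machinery, in a medium established for it. No dose series is called for, and the ordinary calculation applies.

1. Each H2 oxidized reduces one NAD+ to NADH. NADH absorbs at 340 nm while NAD+ essentially does not, so the rising absorbance counts turnovers.

2. Take the slope of the early linear region. The small starting amount of NADH removes the activation lag and adds only a constant offset. Subtract the slope of a hydrogen-free control to obtain the H2-dependent ΔA340 per minute.

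3. By the Beer-Lambert law, absorbance equals the absorption coefficient times path length times concentration. NADH has a coefficient of 6.22 per mM per cm, so dividing the slope by 6.22 and by the path length gives mM per minute.

4. One mM is one µmol per mL. Multiplying by the assay volume in mL therefore gives µmol per minute, which is activity in units.

5. Divide by the protein in the cuvette. The result is U/mg = (ΔA340 per minute × volume in mL)/(6.22 × path length in cm × mg protein).

6. Insert the class's quantities. The factor is 2/(6.22 × 1 × 0.10), so each corrected slope is multiplied by about 3.2.

7. Confirm that halving the extract halves the slope, since the derivation assumes that enzyme limits the rate. Then report the mean and spread across cultures as the specific activity under these growth conditions.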